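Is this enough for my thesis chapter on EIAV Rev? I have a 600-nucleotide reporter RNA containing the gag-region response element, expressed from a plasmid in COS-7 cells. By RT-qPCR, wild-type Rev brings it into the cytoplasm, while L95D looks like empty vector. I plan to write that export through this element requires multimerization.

An export measurement with L95D reflects two defects at once: the protein self-associates poorly, and it fails to localize properly to the nucleus. You would get that result even if your RNA barely needed multimers.

Repeat it with an SV40 nuclear localization signal fused to the C-terminus of L95D. This partly repairs localization while leaving self-association severely impaired. Substantial export would mean that your reporter tolerates poor multimerization, though it would not prove that monomers suffice. A modest shortfall is inconclusive. Alternatively, E109K localizes normally without help, but keeps enough self-association to miss some dependence.

Confirm both properties by immunofluorescence and co-immunoprecipitation. Then measure cytoplasmic, nuclear and total RNA at several Rev doses, including wild type and empty vector. Run short and long Rev-dependent controls, which should be active and impaired respectively. Claim dependence only if your reporter loses clearly more than the short one.

Also, change "this element" to "this transcript." With the gag element, a few hundred nucleotides can tolerate weakened assembly while a thousand or so may not, and there is no universal cutoff.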